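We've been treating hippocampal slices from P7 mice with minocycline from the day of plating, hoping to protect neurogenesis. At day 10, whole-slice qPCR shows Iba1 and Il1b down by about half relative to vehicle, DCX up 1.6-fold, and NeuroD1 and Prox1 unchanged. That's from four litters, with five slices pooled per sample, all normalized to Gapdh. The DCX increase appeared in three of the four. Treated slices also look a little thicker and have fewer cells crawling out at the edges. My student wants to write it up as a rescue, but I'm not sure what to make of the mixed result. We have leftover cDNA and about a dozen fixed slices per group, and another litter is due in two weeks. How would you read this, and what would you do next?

I'd read this as reduced microglial activation with a hint of more immature neurons, but I wouldn't call it a rescue yet. DCX mRNA follows neurogenesis reasonably well in untreated slices, but anti-inflammatory drugs can move it independently of new neuron numbers, and minocycline may do the same. The flat markers say little either way. Prox1 is expressed throughout the granule cell layer, and whole-slice NeuroD1 can stay level in culture even as neuron production collapses, possibly because maturing cells keep expressing it.

My best bet is better tissue preservation, which fits the thicker slices and reduced outgrowth. DCX is widespread at P7, so the rise could reflect survival or slower maturation of neurons born before plating. More neurogenesis is also plausible. A normalization effect comes third, since fewer glia would change the Gapdh denominator.

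Use the cDNA for two more references, such as Hprt and Ppia, plus Tbr2, Hes5, Rbfox3 and Gfap. DCX rising alongside Rbfox3 would suggest general neuronal preservation, while a Tbr2 or Hes5 rise would point toward progenitors. Plot the paired values with litter as the n, since three of four is only suggestive.

The fixed slices will tell you more. Stain half for DCX, Prox1 and Ki67, and half for Iba1 and cleaved caspase-3. Count blind through the full depth and report totals per dentate, because flattening distorts density. Check antibody penetration first, and resection if the centers are unstained.

For the next litter, split each pup's slices between treatments, matched for septotemporal level. Keep some freshly cut slices as the qPCR baseline, since much of the decline happens by day 3. Give 10 µM EdU for 24 hours on day 0 or day 7 in separate sets, and count EdU/Prox1 cells about ten days after each pulse. Fix some slices straight after labeling to separate proliferation from later survival. A rescue means that neuron production falls between the early and late pulses in vehicle, and minocycline reduces that fall. You'll need to repeat this across three or four litters.

If the counts don't differ, you can still report lower inflammatory markers. Minocycline also acts directly on cell death pathways, so attributing any benefit to microglia would need a depletion experiment.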